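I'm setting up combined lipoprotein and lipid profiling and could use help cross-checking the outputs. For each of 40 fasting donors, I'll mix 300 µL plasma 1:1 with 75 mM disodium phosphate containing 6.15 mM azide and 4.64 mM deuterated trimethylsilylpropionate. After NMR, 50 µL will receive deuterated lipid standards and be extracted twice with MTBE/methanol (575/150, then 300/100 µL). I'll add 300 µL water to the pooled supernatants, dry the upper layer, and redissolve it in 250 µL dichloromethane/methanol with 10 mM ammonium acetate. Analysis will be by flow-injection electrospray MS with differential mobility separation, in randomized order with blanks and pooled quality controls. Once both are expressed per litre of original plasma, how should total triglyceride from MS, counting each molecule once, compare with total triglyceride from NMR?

The totals should be similar and track closely across donors, roughly 1:1 in mmol/L, since both measure the same lipoprotein triglyceride pool. Calibration and MS species coverage may leave a modest proportional offset.

Phosphate can suppress electrospray, but your aliquot contains only about 1.9 µmol, and nearly all of it will precipitate or stay in the lower aqueous phase while triglycerides enter the MTBE. Any trace carried over affects the deuterated standards and analytes alike, so it should not distort their ratios.

Allow for the twofold dilution, with each 50 µL aliquot representing 25 µL plasma, and summarize agreement with Deming regression and a Bland–Altman plot.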